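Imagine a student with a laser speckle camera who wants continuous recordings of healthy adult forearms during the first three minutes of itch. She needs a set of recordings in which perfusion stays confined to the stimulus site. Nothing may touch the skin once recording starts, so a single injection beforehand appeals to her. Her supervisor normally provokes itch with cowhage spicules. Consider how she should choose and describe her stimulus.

Most people would first try injecting an extract of the familiar cowhage.

Question 1. Would that provide her recordings?

No. Spicules raise perfusion over about 1 cm², but injected extract produces a flare around ten times larger and hurts more often. The flare occurs in the skin, so a speckle camera will record it too.

Question 2. If she imaged both routes and saw this difference, what could she write?

She could safely write, "Injection produced widespread flare, probably through recruitment of mechano-insensitive C-fibres," since such flare depends on those fibres. Writing that the needle activated them by reaching deeper endings would go too far. Depth is one candidate, and delivery of more material to more endings is another.

Question 3. What should she use?

She should inject 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, both workable doses that usually itch without widespread flare. She should record a baseline, include vehicle and histamine sites, and rate itch and pain separately, then keep the recordings that show both itch and locally confined perfusion.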